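Twenty micromolar arsenite is a gentle stress. Give it to prostate cancer cells on an androgen receptor blocker, and they assemble granules of RNA and protein, more slowly if you've knocked down the receptor. Give twenty-five times as much and the lag vanishes, probably overridden. A strongly driven response can hide a weakened contributor.

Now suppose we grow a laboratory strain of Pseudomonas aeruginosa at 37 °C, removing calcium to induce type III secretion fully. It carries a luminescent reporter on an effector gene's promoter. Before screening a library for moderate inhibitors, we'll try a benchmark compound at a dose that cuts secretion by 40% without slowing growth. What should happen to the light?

Before you answer "down 40%", notice that we are inhibiting one process and watching another, driven hard. Such a response needn't fall in proportion. Our compound stands in for the knockdown, calcium removal for heavy stress, and light for granules. The light may hardly change, and we'd dismiss a working compound.

That happens in Yersinia, where yop promoters can ignore a 30–50% drop in secretion, apparently because feedback requires about 70%. For Pseudomonas it remains a prediction, and we can't assume that gentler induction would cure it as it does for granules.

So titrate the benchmark and plot light against secreted protein on gels. If the light stays flat through moderate inhibition, don't relax your cutoff, because there is no signal to recover. Measure an exported effector in the supernatant for every compound in the library.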